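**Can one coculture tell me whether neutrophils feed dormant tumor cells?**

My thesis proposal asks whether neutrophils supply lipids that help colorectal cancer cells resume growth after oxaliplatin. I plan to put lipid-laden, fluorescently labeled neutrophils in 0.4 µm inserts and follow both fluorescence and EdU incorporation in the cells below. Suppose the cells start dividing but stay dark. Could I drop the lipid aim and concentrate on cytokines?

**Best answer**

Neutrophil lipid label can reach dormant colorectal cancer cells through conditioned medium while remaining undetectable across a 0.4 µm insert. That is known only qualitatively, for these two cell types in culture, and the explanation is still open. It is enough to make dark cells a poor reason for abandoning your aim. EdU cannot settle things either, since reactivation may occur across an insert and does not measure lipid transfer.

Collect medium from washed, labeled neutrophils and test it unfiltered. Pass part of the same batch through your insert's membrane material at 0.4 µm, and apply equal volumes for equal times. Also test the final wash and probe-only medium, the latter with and without filtration.

If the wash stains cells, eliminate carryover first. Signal lost only from donor medium means the membrane retains labeled material, which might just be debris. Check neutrophil viability and confirm with isotope-labeled fatty acid, because dye can also leak after washing.

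Growth across the insert would show that reactivation needs no contact. Keep the lipid aim until these tests answer the separate question of transfer.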